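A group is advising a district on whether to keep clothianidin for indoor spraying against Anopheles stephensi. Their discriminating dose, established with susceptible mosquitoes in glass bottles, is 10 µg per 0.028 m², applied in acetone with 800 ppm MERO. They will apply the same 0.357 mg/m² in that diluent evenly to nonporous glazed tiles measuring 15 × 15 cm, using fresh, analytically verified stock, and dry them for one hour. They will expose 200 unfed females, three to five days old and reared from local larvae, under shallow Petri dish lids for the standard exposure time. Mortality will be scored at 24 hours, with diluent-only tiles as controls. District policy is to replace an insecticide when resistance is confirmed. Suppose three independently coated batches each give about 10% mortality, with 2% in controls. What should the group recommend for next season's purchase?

Ten percent mortality, or about 8% after correcting for controls, is far below the usual 90% threshold for confirming resistance. With 200 females and three batches agreeing, I cannot attribute that gap to chance. Verified fresh stock rules out degraded insecticide, and the mosquitoes are of the right age and feeding state. Clothianidin can kill slowly, but with MERO a 24-hour reading is reasonable. The arithmetic also holds, since 10 µg over 0.028 m² is 0.357 mg/m².

But would these tiles kill susceptible mosquitoes? Nothing in the plan tells me. A discriminating dose is calibrated for a whole procedure, and this one was established in bottles, where nearly every resting surface is coated. Under a Petri lid, a mosquito can sit on untreated plastic, although a shallow lid limits that. The glaze should prevent the dose from soaking away, but it does not guarantee the same deposit. Acetone evaporating from an open tile may leave clothianidin and MERO distributed differently than in a rolled bottle, and uptake depends strongly on whether the insecticide stays dissolved in the oil or crystallizes. Equal mass per area can therefore deliver very unequal doses to the insect.

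If the tiles deliver too little, fully susceptible mosquitoes could give exactly this result. All three batches would agree because they share the method, and the diluent controls would look healthy because they test only whether the procedure kills without insecticide. The district would then abandon a useful product, with few alternatives available, because of an assay artifact. Resistance remains possible, but I cannot tell it from poor delivery, and I am confident that these data do not confirm it.

I would recommend against replacing clothianidin on this evidence, and hold the order briefly while local females are tested in the validated bottle assay alongside a susceptible strain. Clothianidin should remain the planned purchase unless that test kills the susceptible mosquitoes as expected and confirms resistance in the local ones.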